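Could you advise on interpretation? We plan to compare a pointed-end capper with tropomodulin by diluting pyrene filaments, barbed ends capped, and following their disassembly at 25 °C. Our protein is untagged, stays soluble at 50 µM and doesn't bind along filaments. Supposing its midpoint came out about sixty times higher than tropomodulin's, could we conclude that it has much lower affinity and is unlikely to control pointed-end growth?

Most reviewers would ask whether protection at such doses comes from coating the filament, but you have excluded side binding.

My concern is that you would observe a process running one way and draw conclusions about it running the other. Keeping new parts off a structure and keeping old parts on it are separate tasks, and the dose needed for one doesn't fix the dose needed for the other.

Your dilution assay sees only subunit loss, while your claim concerns addition. Tropomodulin inhibits both half-maximally at about 0.1 to 0.2 µM, which makes the distinction easy to forget. Certain small cappers, however, block growth at roughly 100 to 250 times lower concentrations than they need to slow shrinkage. Nobody knows why, and this is established for just one family in vitro. If yours behaves similarly, you would be writing off a protein that matches or beats tropomodulin against growth.

So you could conclude that it protects weakly against subunit loss, but that midpoint shouldn't be called its affinity, even without side binding. Incubate it with seeds made of 0.8 µM F-actin and 8 nM capping protein, add 2 µM actin monomer (8% pyrene-labeled), and measure initial slopes. Begin at a few nanomolar and go upward until you bracket the midpoint, with tropomodulin titrated alongside. Base any statement about growth on those curves.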